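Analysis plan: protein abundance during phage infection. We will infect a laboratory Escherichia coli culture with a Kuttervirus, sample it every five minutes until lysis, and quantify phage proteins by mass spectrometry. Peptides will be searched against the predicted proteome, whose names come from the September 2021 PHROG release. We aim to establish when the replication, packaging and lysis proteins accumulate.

Before grouping proteins, we will flag duplicated roles, compare every protein with known structures and read neighboring genes. Where these agree against a label, we will override it and record why, since even an excellent family match cannot validate the family's name. In Kuttervirus, the "terminase small subunit" phrog_800 lies far from the usual terminase pair, among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. If present, it will be analyzed as a putative kinase, with its activity unconfirmed. Otherwise, a probable supplier of DNA precursors would distort our packaging curve.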